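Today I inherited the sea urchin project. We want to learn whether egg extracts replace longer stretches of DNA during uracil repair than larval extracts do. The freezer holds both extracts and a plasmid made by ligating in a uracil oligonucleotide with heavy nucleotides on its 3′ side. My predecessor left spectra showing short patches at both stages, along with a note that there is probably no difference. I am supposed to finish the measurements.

What could make both stages look alike? The plasmid was closed with ligase, so it is relaxed. In Xenopus egg extract, that state conceals nearly all repair beyond 2 nt, whereas supercoiled DNA can yield mostly longer patches. I cannot count on extract topoisomerases to make the starting state irrelevant. The effect rests on little evidence, is unexplained, and seems modest in human extract, so I must test it in urchins.

I need more constructs first. I want several downstream sequences, because reducing GC content can lengthen patches. I also want separate 5′-labeled versions, since upstream removal would otherwise pass unnoticed and exaggerate single-nucleotide repair. Putting ¹³C/¹⁵N in the lesion strand remains sensible, as endogenous dNTP pools cannot dilute it.

The essential change comes after ligation and exonuclease cleanup. I will incubate half of each batch with gyrase and ATP at 37°C for about three hours and carry the rest through a mock reaction. Both get phenol extraction and precipitation. I will look for supercoiling on a gel without intercalator, or with chloroquine, because ethidium would mainly tell me that the circles are closed.

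Each extract then gets both forms side by side, beginning around 150 nM plasmid and 1.5 µg/µl protein, plus a second protein concentration. I will leave the lesion intact, as cutting it beforehand favors 1-nt patches, and follow repair for about an hour to verify completion.

For the readout, I will release the labeled fragment and use negative-ion electrospray, taking mass = charge × (m/z + 1.008). U becoming T adds 14 Da, and every fully labeled purine replaced removes about 15 Da. Each peak height gets divided by the total for repair products. Losing every label tells me only a minimum length.

I will compare stages at matched topology, sequence and extract concentration, and record all three. The old spectra describe relaxed DNA only.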